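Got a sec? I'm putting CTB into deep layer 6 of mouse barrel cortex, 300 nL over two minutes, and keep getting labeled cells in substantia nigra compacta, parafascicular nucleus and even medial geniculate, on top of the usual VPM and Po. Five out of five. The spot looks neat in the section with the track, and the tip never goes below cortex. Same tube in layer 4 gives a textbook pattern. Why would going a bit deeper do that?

Your CTB is almost certainly reaching the striatum, just beneath the thin white matter. Nigra compacta and parafascicular nucleus are classic striatal inputs, and the medial geniculate region projects to caudal striatum. There are two likely routes:

1. Most likely, 300 nL in two minutes forces tracer into the external capsule, where it runs along the fibers and enters striatum away from the track. From layer 4, there is enough cortex below to contain it.

2. Alternatively, the tip is close enough to the border for simple diffusion, which would leave a halo directly underneath. Backing off 100 µm should help.

To check, image your existing sections for a millimeter or so either side of the track, especially caudally, overexposing to reveal faint tracer in the capsule and striatum.

Next time, inject 30 to 50 nL at 10 to 20 nL per minute through a 15 to 20 µm tip, staying about 150 µm above white matter. Wait ten minutes before withdrawing. If it still leaks, use iontophoresis at 3 to 5 µA positive current, seven seconds on and off, for five to ten minutes.

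I wouldn't use these five as layer 6 input maps, since Po also projects to striatum. Nigral labeling makes a handy leak check for future animals.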